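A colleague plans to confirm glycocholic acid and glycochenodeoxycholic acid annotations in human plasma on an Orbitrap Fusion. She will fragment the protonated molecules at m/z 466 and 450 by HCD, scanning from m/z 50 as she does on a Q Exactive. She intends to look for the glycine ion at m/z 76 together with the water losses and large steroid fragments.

Compare scan starts of 50 and 85 before running the plasma. A Fusion can poorly detect fragments beyond about fivefold the start, putting her large steroid ions at risk, although evidence is limited and differs among labs. She should infuse a standard near m/z 400 that fragments above and below 250, switching only the start several times. Moving to 85 forfeits the glycine ion, so she should move only if absolute signals above 250 reliably increase while those at 85–250 hold. If they don't increase, she should keep 50.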